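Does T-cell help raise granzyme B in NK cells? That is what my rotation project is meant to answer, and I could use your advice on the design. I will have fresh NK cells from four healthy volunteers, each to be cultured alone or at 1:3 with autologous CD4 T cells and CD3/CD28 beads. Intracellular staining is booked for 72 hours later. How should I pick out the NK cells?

Most people would gate CD3−CD56+, but here that loses roughly 5–40% of the NK cells. A fraction pick up CD3 from activated CD4 T cells, and many stain dimly for CD4.

Before mixing, label the NK cells for both arms with 5 µM CFSE for 10 minutes at room temperature, then wash. At 72 hours, gate on live, CFSE-positive singlets, including those dimmed by division. Record CD3, but exclude on neither CD3 nor CD4. Compare granzyme B in that gate between each volunteer's mixed and NK-only wells.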